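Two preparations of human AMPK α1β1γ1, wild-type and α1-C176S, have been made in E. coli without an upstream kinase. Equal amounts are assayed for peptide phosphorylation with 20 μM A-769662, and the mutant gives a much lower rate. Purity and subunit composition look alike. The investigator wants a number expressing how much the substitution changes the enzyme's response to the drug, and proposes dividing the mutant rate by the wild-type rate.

Each measured rate arises from a mixture of molecules whose phosphorylation was set during expression. Neither preparation should carry pThr172. Wild-type nevertheless autophosphorylates β1-Ser108, while C176S does not detectably do so. The reason for this dependence on the cysteine is unsettled.

Let f be the fraction carrying pSer108. Let P and U be the drug-stimulated specific activities with and without that phosphate. Assuming independent molecules and little change in phosphorylation during the assay:

v = fP + (1 − f)U.

Phosphorylation stabilises the drug pocket, so P exceeds U. With f around 0.6 for wild-type and near zero for the mutant, the proposed ratio becomes:

v(mutant) / v(wild-type) ≈ U(mutant) / [0.6P(wild-type) + 0.4U(wild-type)].

This falls below one even if the variants have identical P and U. Isolating a direct effect of the substitution therefore requires equal f and equal Thr172 occupancy, which leads to the procedure.

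1. Verify that the altered residue is two positions after conventional Thr172.
2. Establish the starting states by blotting equal loads for pSer108, pThr172, total α1 and total β1, with CaMKK2-treated wild-type as a positive control. The evidence is narrow and f may vary with culture conditions, so measure it rather than assuming 0.6.
3. Distinguish a small U from a dead enzyme by adding A-769662 and AMP together. Unphosphorylated C176S should show synergistic activation.
4. Equalise the states. Dephosphorylating both sets f to zero, where the mutant already lies. Alternatively, treat both with CaMKK2 and MgATP until both sites plateau. Thr172 phosphorylation permits Ser108 autophosphorylation, and the mutant should then respond to each activator separately.
5. Confirm equal occupancies, preferably by mass spectrometry, since the substitution could alter pThr172 antibody binding.
6. Repeat the assay with and without drug, and compare the responses.

Only this matched comparison measures the substitution's effect separately from the phosphate acquired in the bacteria.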